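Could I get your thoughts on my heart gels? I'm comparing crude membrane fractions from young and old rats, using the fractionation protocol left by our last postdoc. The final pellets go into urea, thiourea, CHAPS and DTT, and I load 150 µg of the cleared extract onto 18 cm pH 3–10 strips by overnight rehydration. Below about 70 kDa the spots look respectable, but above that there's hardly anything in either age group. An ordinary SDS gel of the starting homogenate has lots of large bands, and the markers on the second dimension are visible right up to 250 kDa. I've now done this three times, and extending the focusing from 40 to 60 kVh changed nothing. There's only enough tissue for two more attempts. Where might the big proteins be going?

Most likely they never enter the strip, since large membrane proteins load poorly by passive rehydration. Before using more tissue, run leftovers on an SDS minigel:

1. Large bands in the cleared extract implicate the strip. Rehydrate at 30 to 50 V, equilibrate for 15 minutes each in DTT and iodoacetamide with 2% SDS, and stain the used strip for trapped protein.
2. Large bands in the clearing pellet mean poor extraction. Add 1 to 2% ASB-14 and extract for an hour at room temperature.
3. Large bands only in discarded fractions mean fractionation removed them. That's expected for myosin and titin, which pellet with myofibrils.

Unless a pilot restores them, spend the remaining tissue on SDS extraction, ordinary gels and mass spectrometry, which handle large membrane proteins much better.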